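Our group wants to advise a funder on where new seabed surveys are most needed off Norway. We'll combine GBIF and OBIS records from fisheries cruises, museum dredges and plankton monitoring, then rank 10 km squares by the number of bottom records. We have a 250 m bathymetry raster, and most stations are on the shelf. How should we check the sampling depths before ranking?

You intend to read scarcity as a finding, and the observations you are counting lie at the very edge of what is physically possible. Any test for impossible values is liable to catch such observations, because even a small discrepancy carries them over the edge.

For you, that edge is the raster's seafloor. A sound dredge station can appear to be underground, and all its species then disappear together. Such mismatches probably help explain why deleting below-pixel records can cost about half of those with depths, chiefly on the shelf, with benthic records making up only about a twentieth of what remains. You could end up recommending surveys where plenty have been done.

Use two checks, and give the funder the count from each. Start by excluding records that claim more than 500 m but plot inside the 500 m shelf contour. This may remove only about 0.3%, though it misses errors within a zone. Next, label records as benthic when they are within the reported depth accuracy of their pixel, and flag deeper ones without deleting them.

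Not every group sees heavy losses, so try this on a random subset. Then map the flags beside your ranking, and inspect the source surveys for any high-priority square that is full of them.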